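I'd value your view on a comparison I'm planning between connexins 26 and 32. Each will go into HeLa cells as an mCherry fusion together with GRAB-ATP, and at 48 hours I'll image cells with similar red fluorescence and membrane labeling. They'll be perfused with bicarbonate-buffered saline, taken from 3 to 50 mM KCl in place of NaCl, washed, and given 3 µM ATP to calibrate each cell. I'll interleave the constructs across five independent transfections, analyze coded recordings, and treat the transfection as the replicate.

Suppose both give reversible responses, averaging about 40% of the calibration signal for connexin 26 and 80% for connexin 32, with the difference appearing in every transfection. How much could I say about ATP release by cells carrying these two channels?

I start with what GRAB-ATP reports, which is ATP at the cell surface, set by release, breakdown and washout. Calibrating each cell largely removes differences in sensor expression.

What would I see if neither connexin released anything? Potassium might affect the sensor directly or trigger endogenous release, but I would then expect similar responses with both constructs. A shared background cannot readily produce 40% versus 80% in every transfection. To explain even the smaller response, it would have to mimic roughly micromolar ATP. That seems unlikely, since HeLa cells are nonexcitable and have little endogenous connexin, and the substitution preserves osmolarity and chloride. With gassing held constant, pH and CO2 should also be steady. I would include sensor-only cells to establish the floor, expecting little response.

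I next wonder whether twice the signal means twice the release. Both responses lie below the calibration signal, so neither is at the sensor's ceiling. Linear scaling gives roughly 1.2 and 2.4 µM, and curvature could change that ratio without reversing the order. Matching red fluorescence makes a large expression difference unlikely, although it does not count open channels.

I would therefore say that both sets of cells release ATP reversibly on potassium depolarization, and that connexin 32 cells release more at comparable expression, giving about twice the normalized signal. With flat sensor-only traces, I would attribute both responses to the introduced connexins. I would stop short of calling the connexin 32 pore twice as permeable, because this stimulus may open the two channels to different extents.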